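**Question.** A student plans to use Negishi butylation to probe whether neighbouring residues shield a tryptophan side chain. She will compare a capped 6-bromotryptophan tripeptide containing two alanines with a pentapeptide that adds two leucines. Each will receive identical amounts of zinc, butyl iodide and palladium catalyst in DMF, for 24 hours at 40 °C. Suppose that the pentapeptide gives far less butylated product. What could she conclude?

**Model answer.** The comparison changes a molecule's structure in a way that may also change how much of it dissolves. Yield reflects intrinsic reactivity only if both substrates are similarly available to react. Equal amounts weighed into two vials do not guarantee this, and the less soluble compound can look inert merely because most of it is out of reach.

The added leucines make the pentapeptide the likelier one to remain solid. Hydrophobic bromotryptophan pentapeptides can dissolve poorly in neat DMF, and this goes with low conversion and heavy debromination, probably as their cause. The error would run in the direction that her hypothesis predicts, so she could report shielding where there is none. She could conclude only that the longer peptide couples worse under these conditions.

To learn more, she should repeat both reactions in 3:2 DMF/DMSO, after confirming that both peptides dissolve fully at the working concentration. The coupling tolerates DMSO, although DMF-rich mixtures, from 3:1 to 3:2, perform better than neat DMSO. She should measure product, remaining bromide and the debrominated peptide, 78 Da below the bromine-79 starting material, separately at 220 nm. If the gap closes, the solvent was probably responsible. If it persists with both peptides dissolved, shielding remains a candidate.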